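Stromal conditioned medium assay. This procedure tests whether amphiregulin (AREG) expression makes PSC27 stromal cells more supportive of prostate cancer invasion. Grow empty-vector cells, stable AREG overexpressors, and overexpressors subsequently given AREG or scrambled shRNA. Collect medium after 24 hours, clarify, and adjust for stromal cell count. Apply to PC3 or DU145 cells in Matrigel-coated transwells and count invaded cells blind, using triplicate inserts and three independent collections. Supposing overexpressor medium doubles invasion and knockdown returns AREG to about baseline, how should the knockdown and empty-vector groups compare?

Conditioned medium contains everything the stromal cells secrete. AREG can act on their own EGF receptors, so overexpressors may release other factors that promote invasion, and knocking down AREG would withdraw those as well. Some of the doubling could therefore be carried by molecules other than AREG.

That would matter if the claim were that AREG protein acts directly on the cancer cells. This procedure asks whether AREG expression makes stromal cells more supportive of invasion, and any secretion that depends on AREG is part of that effect. It also leaves the prediction unchanged, since returning AREG to baseline removes both the direct stimulus and the drive for secondary factors. Invasion would stay high only if the overexpressors had acquired a lasting change that no longer needed AREG, and nothing here suggests one.

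Knockdown medium should therefore support about the same invasion as empty-vector medium. With the empty-vector count set to 1 for each cancer line, expect roughly 2 for the overexpressors, 2 for the scrambled shRNA control and 1 for the knockdown. Invasion should return to the basal level rather than to zero, because PC3 and DU145 cells invade without extra AREG and the ordinary stromal secretions remain. The two lines may give different absolute counts while showing the same pattern.

Average the triplicate inserts within each collection and treat the three collections as the independent replicates. The scrambled control accounts for introducing an shRNA, and adjustment for stromal cell count accounts for differences in how many cells conditioned the medium. A return to about the empty-vector level, with the scrambled group still doubled, supports the conclusion that AREG expression makes PSC27 cells more supportive of prostate cancer invasion.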